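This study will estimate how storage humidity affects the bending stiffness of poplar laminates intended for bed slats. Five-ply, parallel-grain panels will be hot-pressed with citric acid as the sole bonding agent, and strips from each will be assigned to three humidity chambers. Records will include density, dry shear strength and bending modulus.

Modulus will be modelled against humidity, with panel as a block. Because separated plies would distort stiffness, every joint will pair one sprayed face, carrying 134 g/m² of 50% solution before drying, with one untreated face. Staged pressing will peak at 3 MPa. Conventional two-sided application will be avoided because it can cause extensive delamination. That evidence is qualitative, so pilot panels will check both arrangements. Only panels with intact edges and dry shear of at least 1 N/mm² will enter the chambers, and all rejections will be reported.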